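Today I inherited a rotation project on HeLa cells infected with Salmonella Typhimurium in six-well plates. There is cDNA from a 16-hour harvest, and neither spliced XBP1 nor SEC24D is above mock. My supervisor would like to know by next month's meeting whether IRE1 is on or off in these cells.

I can't answer from this cDNA. SEC24D depends on spliced XBP1, and splicing needs RTCB ligase, which Salmonella infection can reduce. IRE1's kinase could be driving JNK regardless.

I need fresh lysates, with phosphatase inhibitors, at 1, 4, 8 and 24 hours. My deciding number is phospho-Ser724/total IRE1 in infected wells divided by the same ratio in matched mock wells. A repeatable rise means "on", especially if silencing IRE1 removes JNK activation. Splicing and RTCB protein get their own columns. Not every lab sees this mismatch, so these blots must show whether we do.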